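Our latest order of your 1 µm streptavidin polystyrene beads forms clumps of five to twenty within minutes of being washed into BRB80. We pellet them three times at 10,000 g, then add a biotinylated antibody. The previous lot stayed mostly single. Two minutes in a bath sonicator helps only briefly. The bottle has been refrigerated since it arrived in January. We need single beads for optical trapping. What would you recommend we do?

We recommend blocking the beads before they meet BRB80 and washing more gently. Most likely, washing removes the storage stabilizer, letting salt and magnesium aggregate the tightly pelleted beads. Lots can differ in how well they tolerate this.

- Dilute a fresh aliquot to about 0.1% solids in 10 mM Tris or HEPES, pH 7.5, with 1 mg/mL biotin-free BSA and 0.05% Tween 20.
- Wash twice in that buffer at about 5,000 g for five minutes, then sonicate briefly.
- Add the beads, while mixing, to antibody at five to ten times their binding capacity, since antibodies with several biotins bridge partly coated beads. For sparse coating, use very little antibody and more dilute beads.
- After 20 minutes, add 100 µM free biotin, wash, and transfer to BRB80 with BSA just before use.

To find the cause quickly, compare stock diluted in water, beads washed your usual way, and washed beads with antibody under the microscope. Clumping after washing points to buffer or pelleting, while clumping only with antibody means bridging. In the meantime, spinning for a minute at about 200 g enriches singles in the supernatant.

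Refrigeration is correct, but accidental freezing can aggregate beads permanently. If the stock is already clumped, or blocking fails, please send us both lot numbers and images so we can look into a replacement.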